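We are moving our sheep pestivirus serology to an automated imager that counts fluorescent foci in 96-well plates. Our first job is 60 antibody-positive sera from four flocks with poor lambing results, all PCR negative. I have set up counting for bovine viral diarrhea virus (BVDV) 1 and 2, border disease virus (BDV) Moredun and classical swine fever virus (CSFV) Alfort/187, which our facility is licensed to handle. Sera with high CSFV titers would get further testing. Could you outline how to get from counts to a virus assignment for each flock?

The most important change is to put genotype 2 CSFV on the first plates. Alfort/187 belongs to genotype 1, and sheep infected with a CSFV-related ovine pestivirus can neutralize it tens of times less well than genotype 2, often less well than BDV. However precisely the imager counts, you could report BDV without ever triggering your further testing.

1. Keep Alfort/187 and add two genotype 2 strains, such as Diepholz and Catalonia01. Two are preferable because one serum can differ severalfold between them.
2. Keep both BVDV species and Moredun. Add a local BDV strain and the ovine pestivirus if you can obtain it.
3. Check that your staining detects every strain, then run each serum against all of them in parallel.
4. Calculate percent neutralization as 100 × (1 − foci with serum ÷ foci in that strain's virus control). Use the same endpoint throughout, such as 50%, and dilute until you cross it. Titers may reach the tens of thousands.
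5. For each serum, retain the highest titer within each species. Never average the CSFV genotypes.
6. Divide the top species' titer by the second's. A ratio of at least four identifies the closest panel member, and anything less is indeterminate. Require agreement within the flock.
7. If genotype 2 exceeds BDV and BVDV at least fourfold, suspect a CSFV-related ovine virus, however low Alfort/187 reads. Ask the veterinary authority to exclude CSFV itself. Assign probable BDV only where BDV also beats genotype 2.
8. Seek RNA from later placentas, fetuses or weak lambs and sequence it. A CSFV E2 blocking ELISA adds support but cannot separate the two viruses, and PCR targeting the 5′ untranslated region can cross-react.

The evidence for this pattern is narrow, and its specificity is unmeasured. Older or mixed infections may differ, so run known BDV and BVDV antisera alongside your samples as a check.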